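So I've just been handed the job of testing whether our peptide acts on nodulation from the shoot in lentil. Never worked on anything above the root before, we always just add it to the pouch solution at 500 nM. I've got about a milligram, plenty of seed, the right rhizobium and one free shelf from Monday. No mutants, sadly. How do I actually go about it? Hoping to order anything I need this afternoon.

I'd pipette the peptide onto the leaves of plants in your usual pouches and count nodules, with doses reaching far below 500 nM. Little root-applied peptide probably reaches the shoot, so a root dose can be excessive there. On Medicago shoots, SymCEP7 promotes nodulation at picomolar to low nanomolar levels but inhibits it around 1 µM. Your peptide in lentil may differ, so test widely.

Lentil cotyledons stay in the seed, so start when the first true leaves open, at about 7 to 10 days.

- Compare leaf mock, leaf peptide in tenfold steps from 1 pM to 1 µM, root mock and your 500 nM root treatment as the positive control. Aim for 15 to 20 plants each across at least eight pouches, treating the pouch as the replicate. Test each dose against mock, since a fitted trend can hide a reversal.
- Apply 20 µl per plant as small drops in 0.02% Tween 20, including Tween in the leaf mock.
- Dose every other day, six times, starting two days before inoculation. Count at 14 and 21 days after inoculation.
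- Shield the pouch opening with foil, because runoff could mimic a shoot effect. Practise with food dye first.

For a peptide of 2 kDa, the leaf doses use under 0.01 mg. Freeze a 1 mM stock in aliquots.

If only root dosing works, uptake may be the problem, so try feeding through a cut petiole or a cotton wick through the stem. A positive result shows that shoot application is sufficient, though the peptide could still travel down and act in the root.

This afternoon, order Tween 20, low-binding tubes and tips, plus fine needles and cotton thread for the fallback.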